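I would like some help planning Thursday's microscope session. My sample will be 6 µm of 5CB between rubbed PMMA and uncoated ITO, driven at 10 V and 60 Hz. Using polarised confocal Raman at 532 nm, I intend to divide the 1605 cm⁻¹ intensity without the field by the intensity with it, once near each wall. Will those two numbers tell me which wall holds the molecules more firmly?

Not by themselves. Expect a much larger raw ratio at the PMMA, but that gap is mostly optical, because switching changes how much light you collect. It largely disappears on normalisation.

Record 5CB's 625 cm⁻¹ band, which is insensitive to in-plane polarisation, in every spectrum. Calling it N and your 1605 cm⁻¹ intensity S, calculate R = (S_off/N_off)/(S_on/N_on) at two resolved depths inside the liquid crystal. Matching values would not prove equal anchoring. Repeat the measurements, and claim different reorientation only if a gap in R remains and exceeds the noise.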